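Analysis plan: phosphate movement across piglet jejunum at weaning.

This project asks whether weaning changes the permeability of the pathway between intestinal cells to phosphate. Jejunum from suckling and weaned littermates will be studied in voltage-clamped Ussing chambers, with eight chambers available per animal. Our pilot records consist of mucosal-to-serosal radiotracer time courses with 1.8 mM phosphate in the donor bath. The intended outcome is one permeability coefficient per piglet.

The primary outcome will come from serosal-to-mucosal flux. At 1.8 mM, even a sparse, saturated carrier may move more phosphate than diffusion does. Dividing absorptive flux by concentration could therefore make a change in transport through cells look like a change in the junctions.

1. We will pair adjacent tissues of similar resistance and clamp them at 0 mV. One will receive 1.8 mM phosphate and tracer mucosally, giving Jms, and the other will receive both serosally, giving Jsm. Receivers will start phosphate-free, and pH will be identical.

2. Each flux will be the steady slope of cumulative transfer divided by exposed area, corrected for sampling. Linearity will count only as evidence of a steady state.

3. We will estimate Jms/Jsm with a 95% confidence interval in each group. Where absorption is greater, active flux will be estimated as Jms − Jsm. Passive permeability will be P ≈ Jsm/C, where C is donor concentration. The pilot records will yield only apparent total permeability.

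4. We will choose a confirmatory concentration from Jms = Vmax·C/(Km + C) + P·C. If 1.8 mM is well above Km, the directional difference approximates Vmax, and about 9·Vmax/P is needed to bring the active share below 10%. About 70 mM is a starting point, but it rests on thin evidence from mice. We will test both directions again and require a narrow interval around a ratio of one. Ringer at pH 6 will be used throughout to limit calcium phosphate precipitation.

5. As a cross-check, we will apply low-NaCl and then high-phosphate solution to each side in turn. Potentials corrected for liquid junctions will give permeability ratios through the Goldman–Hodgkin–Katz equation, and tissue resistance will give absolute values.

6. We will compare log P between groups, with piglet as the unit and litter as a block.

Secretion and edge damage can inflate Jsm. High phosphate can introduce osmotic and electrical gradients and will not reveal the passive share in living piglets. We will not name the responsible carrier without inhibition or knockout evidence.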